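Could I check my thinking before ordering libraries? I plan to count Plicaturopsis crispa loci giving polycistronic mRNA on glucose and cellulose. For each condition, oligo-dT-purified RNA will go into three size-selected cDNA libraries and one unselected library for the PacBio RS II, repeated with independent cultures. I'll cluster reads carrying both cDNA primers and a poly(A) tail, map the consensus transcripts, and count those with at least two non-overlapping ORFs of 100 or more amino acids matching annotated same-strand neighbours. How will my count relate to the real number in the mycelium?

Let's draw two neighbouring genes with one read spanning both, and ask how we could get that read without a real polycistronic RNA. Ligation, template switching or PCR could join two cDNAs. But requiring both primers and a tail, with the usual rejection of internal primers, removes most concatemers. The remaining chimeras mostly pair unrelated transcripts, and with roughly ten thousand genes, only about one random join in ten thousand would pick the downstream neighbour. Overlapping neighbouring transcripts could prime each other, but that would have to happen at many loci to dominate our count. Clustering is also unlikely to invent the link, because we start from reads that each span a whole cDNA.

Next, we could mistake one gene for two if the annotation splits it and a retained intron or consensus error breaks its ORF. That needs two faults to coincide, so we expect a small minority, recognisable when both ORFs match parts of one homologous protein.

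Now we look at what we miss. Polycistronic RNAs are long and often scarce, while reverse transcription, PCR and RS II loading favour short molecules. Size selection helps, but depth is limited, and our rule also excludes short or unannotated ORFs. These losses should outweigh the false additions.

So we can order the libraries, expecting the counted loci to be mostly real and the total to underestimate the number in the mycelium. We should report it as a conservative count of loci producing polycistronic RNA under these two conditions, without implying that both ORFs are translated.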